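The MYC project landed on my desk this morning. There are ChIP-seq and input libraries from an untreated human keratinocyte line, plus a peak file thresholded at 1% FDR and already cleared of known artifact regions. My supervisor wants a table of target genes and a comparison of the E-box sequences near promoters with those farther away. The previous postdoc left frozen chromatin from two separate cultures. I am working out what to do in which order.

Before anything else, I'll keep only peaks whose top 250 bp directly overlaps a DNase-sensitive region, and park the rest. Our line needn't have its own map, because primary keratinocytes should be close enough.

My reason is that MYC relies on chromatin that is already open. Passing 1% FDR doesn't mean that 99% of peaks will validate. A quarter, perhaps more, could be inaccessible, and those tend to be distal and to vanish on retesting. They would pad the gene table and muddy the distal E-boxes.

Next I'll check that the overlap greatly exceeds that of 1,000 size-matched random sets from input read positions, and count losses within and beyond 500 bp of start sites. Parked peaks should be short of E-boxes and active marks.

I can't assume they are all false, as support for that is slim. The frozen chromatin allows two ChIPs, with qPCR on ten random regions apiece from kept peaks, parked peaks, and open sites without peaks. If only the kept ones commonly reach twofold over my two negative regions, I'll assign genes and run the two motif searches.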